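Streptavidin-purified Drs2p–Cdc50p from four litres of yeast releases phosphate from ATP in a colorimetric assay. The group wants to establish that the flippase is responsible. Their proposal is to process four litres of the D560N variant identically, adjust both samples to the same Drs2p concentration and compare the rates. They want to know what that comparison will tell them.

An eluate's ATPase rate is the sum of contributions from the flippase and from contaminants. Per volume of eluate, write

v = kC + B,

where C is the concentration of complex, k is its specific activity and B is background.

A control should remove k while preserving C and B. D560N also lowers C, because both subunits are poorly expressed. Define r as mutant yield per litre divided by wild-type yield per litre. Restoring C requires concentrating by 1/r, which can raise an independently purifying background to B/r. Without concentration, any contaminant bound to the complex is depleted along with it, so lost activity identifies neither protein.

The control therefore needs r near one. Choose the dephosphorylation mutant E342Q, which is inactive but purifies like wild type, with Cdc50p attached.

The D560N deficit is known only qualitatively, so measure r by running pilot eluates from equal culture volumes beside wild-type dilutions. The culture required is 4/r litres.

Finally, assay each eluate with and without phosphatidylinositol-4-phosphate, keeping phosphatidylserine present. Subtraction cancels B. E342Q should show a similar background and no stimulation.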